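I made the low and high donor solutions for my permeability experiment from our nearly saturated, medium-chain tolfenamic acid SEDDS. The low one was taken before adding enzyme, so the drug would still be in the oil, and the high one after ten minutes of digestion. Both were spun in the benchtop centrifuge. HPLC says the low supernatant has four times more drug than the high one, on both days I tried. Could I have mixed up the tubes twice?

A double mix-up is unlikely, as this is what I'd expect from a nearly saturated medium-chain SEDDS. Before digestion, the drug is in the oil, but the droplets are too fine for a benchtop centrifuge to remove, so HPLC counts it all as supernatant. Medium-chain lipids then digest quickly, and within minutes much of the drug can drop out as a dense oil and some precipitate, possibly because early digestion products overload the medium. It can partly return over the next hour, so your ten-minute sample was probably near the minimum.

For high and low supernatant concentrations, take the high sample just before adding enzyme and the low one about five minutes after. Stop digestion as you sample, using about 5 mM 4-bromophenylboronic acid, and spin both identically at 37 °C. Avoid the drug-rich oil just above the pellet when you pipette.

To confirm, repeat the preparation and assay the whole sample, supernatant, oil and pellet before enzyme and at 5, 10, 15, 30 and 60 minutes, then use the minimum as your low point. The missing drug should be in the dense oil and pellet, and crystals under polarised light would support precipitation over drug simply sedimenting with calcium soaps. If those don't account for it, look for incomplete extraction. Check the pH too, because released fatty acids will lower it unless you titrate, making tolfenamic acid less soluble.

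High and low by HPLC need not mean high and low transport, though. Permeation follows free drug, while HPLC also measures drug held in droplets and micelles. Your digested sample could have a quarter of the total concentration and still give equal or greater flux.

If you need concentration to be the only difference, make the SEDDS at two loadings, say 20% and 40% of saturation, process them identically and check that neither precipitates. Diluting one donor works less well because it also changes the lipid concentration, unless you dilute with matching drug-free digest.

If your question is whether digestion changes transport, keep these preparations and call them undigested and digested. Load them straight away, assay the donors at the start and end, and compare flux, since permeability coefficients calculated from total concentration will mislead. Measuring drug solubility in the corresponding drug-free media will tell you how close each donor is to saturation.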